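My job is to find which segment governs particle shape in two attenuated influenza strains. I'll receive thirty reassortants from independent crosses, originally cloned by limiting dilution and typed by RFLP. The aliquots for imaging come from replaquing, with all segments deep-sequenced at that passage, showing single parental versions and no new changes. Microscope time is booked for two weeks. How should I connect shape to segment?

The early history gives me pause, since a few markers can't establish that a diluted culture had one founder. A second population or an unseen mutation can ride along, and its behaviour gets credited to the recorded genotype. Influenza stocks with only dilution and digests behind them can contain both versions of a segment, probably from shared seeding.

For that to mislead me, though, my genotypes would have to rest on those digests. They rest on full sequences of re-purified clones, at the very passage I'll image, and the independent crosses supply replication.

I'll do the ordinary analysis without further cloning. I'll score shape on coded grids beside the parents, tabulate it against the origin of each segment, and assign it to the one it consistently follows across the panel.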